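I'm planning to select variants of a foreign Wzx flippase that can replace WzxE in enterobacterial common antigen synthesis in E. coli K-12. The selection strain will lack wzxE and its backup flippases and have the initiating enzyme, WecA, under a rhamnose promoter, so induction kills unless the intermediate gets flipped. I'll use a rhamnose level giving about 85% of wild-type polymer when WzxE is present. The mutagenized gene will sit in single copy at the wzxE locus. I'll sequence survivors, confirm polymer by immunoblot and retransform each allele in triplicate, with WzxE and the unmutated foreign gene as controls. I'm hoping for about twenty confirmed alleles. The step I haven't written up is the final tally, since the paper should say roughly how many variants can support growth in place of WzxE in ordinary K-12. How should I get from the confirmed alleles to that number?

The tally depends on whether your rhamnose level loads the flippase as heavily as native WecA does, and 85% of wild-type polymer does not establish that. Polymer is the output of the whole pathway. If sugar supply or a later enzyme limits it, the blot will approach the wild-type signal while WecA activity is still well below normal. You could be closer to native output than to native input.

Even a true 15% difference could matter. Killing comes from intermediate accumulating and tying up undecaprenyl phosphate needed for the cell wall. A variant that just keeps pace in your selection could fall steadily behind with slightly faster initiation, so extra WecA would give more polymer with WzxE but less growth with that variant. Since modest improvements are usually easier to obtain than large ones, many survivors may sit near that boundary.

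Your controls handle the other obvious problems. Retransformation removes host suppressors, including mutations that shut off WecA, and the immunoblot shows that survivors actually make polymer. Single-copy expression at the wzxE locus rules out rescue by plasmid dosage. However, retransforming at the same rhamnose level repeats the same potentially lenient test, and no correction factor will turn that result into growth at native load.

I would therefore measure the number directly, which is manageable with twenty alleles. Put each distinct allele into a strain with wecA under its own promoter, covered by a removable copy of wzxE, and score growth and polymer after removing the cover. Keep the backup flippases deleted so that they cannot supply the rescue, and carry your two existing controls through. Score plating efficiency across independent clones, since an occasional colony could be a new suppressor.

I expect the count to be lower than your confirmed total, though I cannot say by how much, and it could be zero. Report how many alleles passed the selection and how many of those supported growth as the sole flippase for this pathway at native WecA expression. The second number supports your K-12 claim, as a count among the variants you recovered.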